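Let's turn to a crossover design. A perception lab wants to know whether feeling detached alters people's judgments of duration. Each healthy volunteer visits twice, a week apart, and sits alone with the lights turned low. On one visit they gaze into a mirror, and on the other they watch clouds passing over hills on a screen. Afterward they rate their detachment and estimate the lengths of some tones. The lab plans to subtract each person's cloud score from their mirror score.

You might think that using people as their own controls makes this safe. It removes stable differences between people, but it cannot remove what the clouds do to them. Sitting alone in the gloom, passively watching scenery, tends to raise depersonalization and derealization in those with average or high trait dissociation. Subtract that visit, and you may subtract away much of your effect.

So change the comparison visit. Put up a factual article, say on Roman mosaics, and ask them to read until you say stop. Match the room, lighting and duration, and counterbalance the order. If you want the clouds, give them a third visit.

Collect trait scores on a separate day. At every visit, measure detachment and absorption separately before the sitting, after it and after the tones. Readers can become absorbed too, so expect that. Then model condition by time by trait, allowing for repeated measures.

Reading is promising, but not well established. Check whether detachment rises during that visit at low, average and high trait levels. If it does, finding no difference between visits leaves your question open.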